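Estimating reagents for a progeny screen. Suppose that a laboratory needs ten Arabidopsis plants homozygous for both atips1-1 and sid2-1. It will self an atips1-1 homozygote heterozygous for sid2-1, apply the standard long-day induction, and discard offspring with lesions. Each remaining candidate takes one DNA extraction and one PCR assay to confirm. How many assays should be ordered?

Order about 50, plus controls and repeats. A budget of ten assumes that every clean plant is a double homozygote. In atips1-1, however, one copy of the normally recessive sid2-1 prevents visible lesions. About three quarters of the family stay clean, and only one third of those are double homozygotes.

Ten therefore cost 30 assays on average. For about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least 10. With p = 1/3, N is 50. Test clean plants until PCR has confirmed ten.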